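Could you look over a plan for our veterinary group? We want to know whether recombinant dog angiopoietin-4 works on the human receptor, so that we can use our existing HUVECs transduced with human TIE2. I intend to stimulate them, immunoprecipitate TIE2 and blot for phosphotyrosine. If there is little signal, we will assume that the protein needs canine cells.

Add imaging before assuming that. Mouse Angpt4 blots weakly in such cells yet activates junctional TIE2, though whether the dog protein behaves similarly is unknown.

Give confluent cultures your ligand or ANGPT1 at 500 ng/ml for an hour, leaving others unstimulated. Stain for phospho-Tyr992 and total TIE2. Using confocal images of randomly chosen cells from repeat experiments, compare the phospho-to-total ratio at a few hundred junctions per condition. If your ligand lifts it above the unstimulated level, count it as active on human TIE2 and keep your HUVECs, however faint the band.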